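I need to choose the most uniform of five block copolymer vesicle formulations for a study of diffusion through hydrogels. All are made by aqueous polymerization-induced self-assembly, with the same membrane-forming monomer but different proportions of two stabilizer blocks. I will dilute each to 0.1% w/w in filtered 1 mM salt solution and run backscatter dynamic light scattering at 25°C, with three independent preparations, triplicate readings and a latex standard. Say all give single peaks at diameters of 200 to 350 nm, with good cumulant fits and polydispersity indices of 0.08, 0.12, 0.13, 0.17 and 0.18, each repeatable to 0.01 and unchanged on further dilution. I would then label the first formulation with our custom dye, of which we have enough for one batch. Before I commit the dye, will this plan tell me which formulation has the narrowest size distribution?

The gap between 0.08 and 0.12 is well beyond your repeatability, so I would believe that the readings differ. Stability on dilution makes multiple scattering and particle interactions unlikely, while single peaks and good fits argue against dust or large aggregates. Different stabilizer proportions may alter the corona thickness, but that should mostly shift the mean diameter a little.

The harder issue is that the index describes the distribution as weighted by scattered light, and hollow particles of this size scatter very unevenly. Assuming a typical 633 nm laser and detection at 173 degrees, the scattering vector in water is about 0.026 per nanometre. A thin shell has its first scattering minimum when that value times its radius equals pi, which means a diameter near 240 nm. Membrane thickness and wavelength move the exact position, but it probably falls within your range. Vesicles near that size contribute very little to your signal, while those around 350 to 400 nm contribute strongly, before another minimum near 480 nm.

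What would that do to your ranking? A broad population lying between the minima could have both tails dimmed and look narrow. A tighter population straddling a minimum could have its centre dimmed and look broad. Because your formulations differ in size, each is distorted differently, plausibly by enough to reverse a difference of 0.04. The distortion would repeat in every preparation and at every dilution, and a narrow standard of solid latex would not expose it. You could therefore spend the dye on a broad sample, then mistake its range of mobilities for heterogeneity in the hydrogel.

The first formulation may still be the best, but I am fairly sure this plan cannot establish that. Keep the dye until you have sized all five by cryogenic electron microscopy. Measure several hundred vesicles each, sampling across ice thicknesses because thin ice excludes large ones, and label the formulation with the smallest standard deviation relative to its mean diameter.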